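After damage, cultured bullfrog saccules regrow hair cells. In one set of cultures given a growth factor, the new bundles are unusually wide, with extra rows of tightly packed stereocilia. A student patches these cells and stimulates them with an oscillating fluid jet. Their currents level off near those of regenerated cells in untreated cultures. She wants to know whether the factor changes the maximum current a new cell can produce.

**1. Does the plateau settle the matter, or should she drive harder?**

Neither is reliable. Packed rows may remain understimulated at a plateau, and stronger oscillation can separate them and destroy transduction. Both errors could hide an increase.

**2. What should she record instead?**

She should keep a safe amplitude and place a step toward the tall edge between two matching bursts, trying five cycles at 50 Hz and a 100 ms step. Starting at a quarter of peak drive, she enlarges the step until the second response stops increasing, with the bundle intact. Preliminary cells decide whether that burst comes during or after the step in both groups. She then divides the second peak-to-peak current by the first.

**3. How should she interpret that ratio?**

Above one, it suggests previously unrecruited current. Near one with flat peaks, it supports saturation, and below one it suggests adaptation, rundown or damage. Her estimate is the largest repeatable current before any damage, a lower bound if unsaturated. The method rests on sparse mouse evidence, so she should confirm that omitting the step removes the gain.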